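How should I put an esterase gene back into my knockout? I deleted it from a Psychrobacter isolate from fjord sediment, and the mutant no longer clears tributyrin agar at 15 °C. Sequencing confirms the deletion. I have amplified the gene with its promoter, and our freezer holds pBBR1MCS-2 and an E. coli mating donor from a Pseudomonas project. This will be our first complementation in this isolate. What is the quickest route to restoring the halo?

Get a shuttle vector with a native Psychrobacter replicon, such as pPS-BR, and mate it empty into your mutant before cloning the esterase.

Despite its broad-host-range label, pBBR1MCS-2 can fail to replicate in Psychrobacter. Mating only delivers DNA, so optimizing it will never produce true transconjugants in a host that cannot maintain the plasmid. If you cannot obtain a shuttle, insert a Psychrobacter plasmid's replication gene, promoter and origin into your vector, leaving its existing functions intact. Avoid close relatives of your isolate's own plasmids.

Laboratories disagree about plain pBBR1MCS-2. The evidence for failure is preliminary, and the vector supports complementation in at least one strain, so run it alongside and compare transconjugants per recipient. Colonies with only the shuttle point to replication. If neither works, check the donors against a permissive host, then look at selection, restriction and other replicons.

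Recover intact plasmid from purified colonies. Grow them without antibiotic for as long as the halo assay takes, and score the fraction still resistant. Put the esterase into a backbone that passes.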